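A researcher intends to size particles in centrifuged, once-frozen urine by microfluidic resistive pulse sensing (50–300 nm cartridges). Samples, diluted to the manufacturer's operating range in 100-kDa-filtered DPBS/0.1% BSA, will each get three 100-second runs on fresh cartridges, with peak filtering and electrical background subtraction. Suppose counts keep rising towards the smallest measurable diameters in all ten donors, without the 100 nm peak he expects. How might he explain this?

The first thing to examine is where the expected peak comes from. A mode near 100 nm is typical of nanoparticle tracking analysis, which detects scattered light. Scattering from small particles falls roughly with the sixth power of diameter, and vesicles have little refractive contrast, so the smallest go unseen. A steadily rising population multiplied by a collapsing detection efficiency produces an apparent peak. Resistive pulses scale with particle volume and do not depend on refractive index, so this method can keep counting below that optical limit.

One alternative is background, since electrical noise and albumin aggregates would both appear at the smallest diameters and be common to all donors. To explain the curve, however, they would have to supply most events between the detection limit and 100 nm. Peak filtering and background subtraction address the noise, which is concentrated near threshold, and a 75 nm particle already gives over three times the pulse of a 50 nm one. Albumin monomers are far too small to register, and the 100 kDa filtration removes existing aggregates. Background is therefore unlikely to dominate, and a diluent-only run would quantify what remains.

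Another consideration is particle identity. Urine contains uromodulin assemblies and other non-vesicular material, and freezing can add precipitates or fragments. These may contribute appreciably to the counts, although a single freeze is unlikely to erase a true 100 nm mode in every donor. They mainly limit the claim that all the particles are vesicles, which would need detergent lysis or marker evidence.

The likeliest explanation is that urinary particles really do become more numerous towards smaller sizes across the measured range, and that the expected peak largely reflects the sensitivity limit of optical sizing. He should report concentrations over a stated size window and conclude that any true mode lies at or below his lower detection limit.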